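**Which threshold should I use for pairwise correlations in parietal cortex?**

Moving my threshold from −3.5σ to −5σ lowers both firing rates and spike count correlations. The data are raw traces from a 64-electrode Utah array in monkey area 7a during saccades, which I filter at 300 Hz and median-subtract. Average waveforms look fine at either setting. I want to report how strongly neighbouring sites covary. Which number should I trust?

Neither is safe yet. A loose threshold can admit background fluctuations that reach several electrodes at once, which median subtraction only partly cancels. These raise correlations while average waveforms still look fine. A strict threshold loses real spikes, which lowers correlations. Changing the threshold alone mixes the two effects.

Decorrelate the background first with ZCA whitening. Get the eigenvectors E and eigenvalues Λ of the channel covariance of your preprocessed traces, and multiply the traces by E(Λ + εI)^(−1/2)Eᵀ. The small ε guards against near-zero eigenvalues. This first pass serves only to mark events exceeding 3σ. Return to the unwhitened traces, compute the covariance outside those events, and apply the updated matrix to every sample. Now detect troughs, starting at −6σ of the whitened background and dropping anything beyond 20σ.

The case for this rests on limited experience, so test it on your array. Coincidences within ±0.5 ms should fall toward the partner's rate times 1 ms. Compare correlations at equal firing rates. If coincidences were already at chance, whitening may change little.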